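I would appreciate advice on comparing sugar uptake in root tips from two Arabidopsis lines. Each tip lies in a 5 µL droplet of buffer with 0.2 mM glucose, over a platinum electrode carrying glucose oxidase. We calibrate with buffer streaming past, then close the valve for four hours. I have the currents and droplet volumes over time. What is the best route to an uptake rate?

These currents arise as the enzyme makes hydrogen peroxide and the platinum oxidizes it. Behind a closed valve, leftover peroxide can masquerade as glucose, making uptake look low.

Test for this with an enzyme-free electrode and rootless droplets. Negligible peroxide and accurate evaporation-adjusted blanks justify direct calibration.

Otherwise, fit background-subtracted current I using I·V/V0 = a·exp(−kP·t) + c·exp(−kt), where V/V0 is relative volume and kP comes from a still, peroxide-only droplet. Compare lines by k − kE. For thin coatings, the enzyme constant kE is about calibration slope/(Faraday's constant × V0). Validation is sparse, so verify rates by assaying droplets.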